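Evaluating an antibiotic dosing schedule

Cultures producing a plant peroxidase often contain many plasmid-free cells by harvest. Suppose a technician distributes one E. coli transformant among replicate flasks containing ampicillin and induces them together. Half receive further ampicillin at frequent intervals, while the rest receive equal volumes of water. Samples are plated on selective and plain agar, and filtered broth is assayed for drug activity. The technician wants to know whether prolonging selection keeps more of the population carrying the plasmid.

A direct comparison of the two schedules answers this question. Attribution is harder when ampicillin is preserved by lowering β-lactamase expression, because the cells are also spared some of the cost of making the marker. A retention gain can then appear even without the drug, and antibiotic-free cultures of both constructs are needed. Here, every flask contains the same transformant. There is no altered marker to account for, so the usual procedure is sufficient.

1. Confirm that the selective agar prevents growth of the plasmid-free host while allowing carriers to plate fully. Otherwise, the counts will misrepresent the population.

2. Use samples taken at induction, every few hours afterwards, and overnight. A final sample alone may miss a useful delay, since plasmid-free cells can eventually overrun both sets of flasks.

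3. Correct each count for dilution and plated volume. Calculate retention as the count on selective agar divided by the count on plain agar.

4. At each time, subtract mean retention in the flasks given water from mean retention in those given extra ampicillin. Estimate uncertainty from the variation among flasks, because repeat plates from one flask are not independent cultures.

5. Determine from the broth assays how long the drug remained above the host's minimum inhibitory concentration. Do not extrapolate from a single half-life, since degradation changes as cells and enzyme accumulate. A dense culture may destroy an added dose within minutes.

6. Read the retention and drug curves together. If dosing extended the inhibitory period and raised retention, credit the gain to longer selection. If it did neither, the schedule failed to maintain selection.

The report should state the schedule and the period over which any benefit lasted. A claim of greater peroxidase yield requires its own measurement, since more carriers do not guarantee more product.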